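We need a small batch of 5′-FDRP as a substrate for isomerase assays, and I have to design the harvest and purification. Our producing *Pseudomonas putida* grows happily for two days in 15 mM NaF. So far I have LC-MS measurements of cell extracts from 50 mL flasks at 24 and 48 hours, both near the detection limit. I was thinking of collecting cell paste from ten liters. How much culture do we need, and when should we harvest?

Your best starting material is probably the liquid you would pour off that paste. Despite its charge, 5′-FDRP tends to collect in the medium of these cultures. Fluoride can injure membranes even when growth looks healthy, although a transporter has not been ruled out. Sizing the batch from cell extracts would give you the wrong volume and the wrong fraction to purify.

Run a flask pilot first. Take samples before fluoride addition and at about 2, 24, and 48 hours, keeping supernatant, wash, and cells. Measure recovery with a known spike in each, then convert readings to amounts by multiplying concentration by volume and dividing by recovery.

If the supernatant dominates, harvest when its concentration is highest and try purifying a small portion. Anion exchange is a reasonable start, though medium salts will compete for binding. The volume you need is the target amount divided by the product of supernatant concentration and fractional purification yield. Expect less than a micromole per liter, so check that your assays' needs are realistic before scaling up.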